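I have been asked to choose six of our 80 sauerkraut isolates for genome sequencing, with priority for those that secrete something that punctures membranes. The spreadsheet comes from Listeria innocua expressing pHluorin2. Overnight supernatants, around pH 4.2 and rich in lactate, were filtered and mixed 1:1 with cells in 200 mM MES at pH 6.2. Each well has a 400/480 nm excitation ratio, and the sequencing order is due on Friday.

Simply sorting these ratios could select duds and discard real producers. Despite the MES, such acidic, lactate-rich samples can dim pHluorin2 and erase both excitation peaks, leaving even normal ratios meaningless. I need a rerun with supernatants brought to pH 6.2 using NaOH. I will record 520 nm emission with excitation at 400, 440 and 480 nm, and require F440 < (F400 + F480)/2 in every well to confirm the trough between the peaks. Failures get a pH check and another run. Only passing wells will enter my sequencing ranking.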